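When does a signal belong to the thing you aimed at? Purified photosystems carry loose carotenoid pigment even after several separations. If mutant and normal samples carry unequal amounts, subtracting their spectra suggests a change in built-in pigment that never took place.

Likewise, a voltage dye viewed over a mouse heart's thin right ventricle probably also reports the septum beneath, and the added glow makes the wall seem to activate late. In both cases, the instrument credits a structure with something next to it.

**Exercise**

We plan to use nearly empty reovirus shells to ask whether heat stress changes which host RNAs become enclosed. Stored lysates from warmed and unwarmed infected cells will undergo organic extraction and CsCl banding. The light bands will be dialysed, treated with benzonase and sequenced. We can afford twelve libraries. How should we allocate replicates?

**Solution**

Enclosure is being inferred from recovery in the same fraction. Whatever travels alongside a structure is then added to its contents, and replication merely measures that sum more precisely.

The shell corresponds to the photosystem or ventricular wall, and cellular RNA at the same density to the loose pigment or septal glow. Six replicates per temperature could therefore turn a change in background into a convincing change in packaging. Another gradient can shed loose pigment, but material of matching density may simply band again.

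Cellular RNA, including rRNA, survives extraction, CsCl and benzonase with no capsid present. At each temperature, allocate three libraries to independent shell preparations and three to equal numbers of mock-treated cells, processed identically and collected at the same gradient position. Identify candidates by enrichment over their own mock, starting at eightfold with adjusted p below 0.01, and only then compare temperatures.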